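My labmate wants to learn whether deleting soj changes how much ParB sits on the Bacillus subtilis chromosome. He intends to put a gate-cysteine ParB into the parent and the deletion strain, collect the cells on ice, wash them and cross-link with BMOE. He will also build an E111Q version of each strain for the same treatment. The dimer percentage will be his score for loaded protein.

Neither pair of strains will give him a loading score. In chilled cells, ParB with normal hydrolysis barely forms gate dimers even when it sits in bright foci. E111Q produces a strong band, but most of that signal survives removal of the strong parS sites, and the mutant is less enriched at parS than wild type. He should keep hydrolysis intact and compare the parent and deletion by anti-ParB ChIP-qPCR at parS, adjacent DNA and a remote locus. I recommend reporting that local enrichment, with imaging of foci as the cross-check.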